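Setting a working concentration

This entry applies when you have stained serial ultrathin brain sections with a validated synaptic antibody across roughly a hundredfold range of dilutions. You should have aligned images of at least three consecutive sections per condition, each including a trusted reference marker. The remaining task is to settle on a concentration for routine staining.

A quick verdict based on percent colocalization can endorse a stain that misses most synapses.

1. Normalize each image by its own mean and SD, and keep puncta spanning 0.2 × 0.2 µm and two sections, to exclude specks.
2. Count reference-matched puncta per volume, because this density can fall two- to eightfold with dilution.
3. Select a concentration that maintains density, so synapses stay detectable.
4. Use matched puncta divided by all candidate puncta mainly to rank antibodies, because dilution barely shifts it. Evidence is limited, so confirm that in your series.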